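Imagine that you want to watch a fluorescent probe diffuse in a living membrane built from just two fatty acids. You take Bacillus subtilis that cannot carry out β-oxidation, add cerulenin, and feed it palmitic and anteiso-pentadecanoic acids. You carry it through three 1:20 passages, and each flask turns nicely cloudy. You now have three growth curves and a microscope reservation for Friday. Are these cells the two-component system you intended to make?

You cannot know yet. Many of you will have calculated D to the power of minus n, here one part in eight thousand, and said yes. But ask what you counted. You counted molecules handed down from the first cells, and you assumed that no new ones were made. In reality, you should expect adaptation and clearance to take something like five to eight passages, or 22 to 35 doublings. Continued low-level synthesis is a plausible reason, but it remains a hypothesis. Even the range has little evidence behind it, so you must find the endpoint for your own culture.

Here is how. Start by titrating your cerulenin from about 50 micrograms per milliliter, because batches differ. You want no growth without fatty acids and rescue with them. Dissolve it fresh and add it right before you inoculate.

Next, give the cells 8 milligrams per liter of each acid, one high-melting and one low-melting, with 10 grams per liter of fatty-acid-free serum albumin to carry them. Should your experiment involve heavy water, accustom the cells to it in stages first.

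Grow to an OD600 between 0.8 and 1.0, dilute twentyfold, and repeat. Always set up a second flask with the inhibitor and no fatty acids. Cloudiness there tells you the block is broken. A clear flask tells you only that any synthesis is too slow to support growth.

Now for the part to underline. At every passage, convert a sample's fatty acids to methyl esters and run GC/MS. Do you see iso-branched chains or anteiso-17:0? You did not feed those, so the bacteria made them. Keep going until they vanish or fall below what your diffusion experiment can tolerate. If they stall, test your inhibitor again.

Then measure the very cells you harvest, because they decide the proportions of the two acids. And if you image on Friday with no analysis, write that you made three passages and did not determine the native content. One in eight thousand is not a purity measurement.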